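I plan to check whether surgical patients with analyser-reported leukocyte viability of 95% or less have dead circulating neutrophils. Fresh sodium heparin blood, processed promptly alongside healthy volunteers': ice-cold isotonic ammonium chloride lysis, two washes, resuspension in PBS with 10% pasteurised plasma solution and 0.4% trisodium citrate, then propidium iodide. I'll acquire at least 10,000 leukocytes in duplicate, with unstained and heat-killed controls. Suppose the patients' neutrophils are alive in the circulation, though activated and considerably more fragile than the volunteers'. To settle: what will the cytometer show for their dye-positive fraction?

I need to ask when the membrane is being tested. Propidium iodide reports permeability at staining, and here that follows roughly ten minutes of lysis and two washes, perhaps 30–45 minutes of handling altogether.

Ammonium chloride bursts red cells because ammonia entry and rapid anion exchange load them with salt and water. Neutrophils load much more slowly, so healthy ones survive, but they still face pH shifts and swelling, followed by pelleting and resuspension. Cold slows the injury, and the final plasma buffer cannot undo it. Considerably more fragile cells have less margin, and only about one in twenty needs to become leaky to mimic the analyser's flag. That seems readily achievable. The volunteers' sturdier cells will not reveal this damage, and heat-killed controls only show that the dye works.

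Could the damaged cells disappear instead? Some will fragment, clump or leave the scatter gate, lowering the measured fraction. But a leaky cell stains within a minute or so and generally retains its nucleus much longer, so I expect many to be counted. Acquiring 10,000 events would measure that artefact precisely.

I therefore expect a raised dye-positive neutrophil fraction in patients, roughly several percent to tens of percent, against a few percent at most in volunteers. It would falsely appear to confirm circulating dead cells, since the analyser's reagents may injure the same fragile population. I would stain fresh, gently diluted whole blood without lysis or washing, trigger on fluorescent CD45, and compare it with a processed aliquot, using counting beads to track losses. Positivity appearing only after processing would show fragility.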